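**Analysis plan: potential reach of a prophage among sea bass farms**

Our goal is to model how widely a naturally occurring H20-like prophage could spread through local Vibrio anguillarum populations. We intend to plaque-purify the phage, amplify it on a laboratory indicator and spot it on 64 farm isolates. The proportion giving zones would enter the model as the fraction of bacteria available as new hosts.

Modellers usually take one susceptible fraction from one lysate, yet a spreading phage emerges from a succession of hosts. In these phages, changing the producing host can move the spot range severalfold. Concentrated spots also register inhibition without infection, so our proposed input could err in either direction.

We will produce stocks on the indicator and on at least one permissive farm isolate, regardless of shared defence genes. Each will be tested at 10^8 PFU/mL, using 10 μL on triplicate lawns, alongside serial dilutions and uninfected host lysates. For each stock we will calculate two fractions: isolates inhibited out of 64, and isolates yielding plaques out of 64. Only the latter will represent productive infection, and lysogen formation will remain a separate parameter.

If the stocks form plaques on the same isolates, we will use one value, even where their zones differ. If they form plaques on different isolates, we will sequence, purify, retest and swap hosts. Where that difference persists, we will model susceptibility by producing host and report a spread estimate for each stock.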